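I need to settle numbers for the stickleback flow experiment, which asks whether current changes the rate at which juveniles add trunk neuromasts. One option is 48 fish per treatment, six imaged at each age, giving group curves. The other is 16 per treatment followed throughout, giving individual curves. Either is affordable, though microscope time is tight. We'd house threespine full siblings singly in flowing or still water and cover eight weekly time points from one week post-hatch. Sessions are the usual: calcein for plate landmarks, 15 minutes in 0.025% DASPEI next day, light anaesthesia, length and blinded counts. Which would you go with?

Six fish at eight ages in two treatments comes to 96 imaging sessions, while following 32 fish throughout takes 256. The extra sessions would buy something real, because each fish serves as its own baseline and stable individual differences drop out of the slope. That advantage depends, though, on the measurement leaving later neuromast addition alone.

Calcein goes mainly into mineralising bone and stays there. It also binds calcium in the bath, which could briefly disturb hair cell transduction, but the overnight gap makes that a small concern for counting. The anaesthetic washes out. DASPEI, however, enters hair cells and concentrates in their mitochondria, where it is then illuminated. For that day's count this hardly matters, since the neuromasts have already formed. But a followed fish goes back to its tank with dye in the very organs that sense the current and can bud new neuromasts, and it does so seven times before its final count. Any resulting injury could slow addition, provoke regeneration or dull the response to flow. I cannot say that this happens at your dose, but it is a plausible risk, and staining both groups equally would not cancel it. If sensing the current drives the effect, impaired hair cells would shrink the very difference you want to measure. Blinding would not reveal that.

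Fish imaged once have done all their growing before meeting either dye. Their drawback is that variation between individuals enters every point, although using full siblings should limit it, and single housing avoids shared tank effects within an age group. Six per age sounds thin, but the trend is fitted to all 48 fish in each treatment. Your recorded lengths will also help distinguish faster addition from faster body growth. Since the question concerns the average rate under each condition, group curves can answer it.

I would use 48 per treatment and image each fish once, assigning its imaging age at random at the outset, then test the treatment by age interaction. That also saves 160 sessions on the microscope.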